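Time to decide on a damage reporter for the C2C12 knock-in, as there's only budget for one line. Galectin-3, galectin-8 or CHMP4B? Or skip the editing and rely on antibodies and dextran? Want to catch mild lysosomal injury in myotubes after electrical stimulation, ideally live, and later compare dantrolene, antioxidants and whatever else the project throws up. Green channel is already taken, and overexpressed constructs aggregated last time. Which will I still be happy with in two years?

I'd choose galectin-3 with an N-terminal HaloTag. Endogenous expression limits aggregation, and red or far-red ligands keep your channels flexible. It can miss the smallest lesions, so first stain stimulated myotubes for all three candidates, using 1 mM LLOMe for an hour as a positive control.

- CHMP4B is better if only it responds, but tagging can impair function, and its calcium-sensitive recruitment could confound stimulation and dantrolene comparisons.
- Galectin-8 catches milder damage and is worth testing if your myotubes show too little galectin-3. However, its recruitment to macrophage phagosomes can depend on local calcium. That isn't established in myotubes, but could make dantrolene look falsely protective, so check it against galectin-3 and dextran release with and without the drug before committing.
- Antibodies and dextran are the better investment if the pilot is unconvincing. Keep dextran anyway to check that drugs reduce actual leakage.

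Before banking the line, confirm that it still fuses and contracts, because C2C12 clones vary considerably.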